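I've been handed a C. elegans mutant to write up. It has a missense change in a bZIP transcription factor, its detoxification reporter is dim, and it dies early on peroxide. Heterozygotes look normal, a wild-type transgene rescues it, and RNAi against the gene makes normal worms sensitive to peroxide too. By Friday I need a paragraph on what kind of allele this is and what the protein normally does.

I can't write "loss of function in an activator" yet. A signal-controlled switch stuck repressing could also be recessive and rescuable, and RNAi would hurt survival by preventing induction. I'll knock the gene down in the mutant itself, alongside wild type and empty-vector controls, scoring fluorescence and survival separately. If the mutant brightens, its protein is actively causing the defect. No change is informative only with verified knockdown. For the normal role, I'll measure endogenous targets in nulls and wild type, with and without peroxide. Friday's paragraph will just say "recessive missense allele" and describe the phenotypes.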